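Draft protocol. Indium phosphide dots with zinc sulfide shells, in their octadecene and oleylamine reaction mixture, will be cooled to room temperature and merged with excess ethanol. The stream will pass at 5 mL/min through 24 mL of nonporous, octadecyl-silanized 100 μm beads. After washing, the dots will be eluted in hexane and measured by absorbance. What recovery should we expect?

Comments. The draft assumes that whatever comes out of solution will remain on the packing. Yet suspended clumps can ride through a coarse bed unless something binds them to it. For CdSe/ZnS, the binder is a film of reaction oil, which ethanol depletes, and the agglomerates alone don't adhere. Your dots are untested, but share the oil and a greasy surface, so I suspect low recovery, easily mistaken for a poor synthesis. No figure can be promised. Aim to capture them in the oil, using a solvent immiscible with it.

1. Shake crude and beads with each alcohol under ultraviolet light. Methanol should give fluorescent, coated beads.
2. If so, condition with methanol and load 2 mL of crude with methanol.
3. Wash with methanol, using twice the volume that elutes 99.5% of a dye pulse.
4. Only then apply a quarter as much ethanol, stopping if dots escape, and elute with hexane.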